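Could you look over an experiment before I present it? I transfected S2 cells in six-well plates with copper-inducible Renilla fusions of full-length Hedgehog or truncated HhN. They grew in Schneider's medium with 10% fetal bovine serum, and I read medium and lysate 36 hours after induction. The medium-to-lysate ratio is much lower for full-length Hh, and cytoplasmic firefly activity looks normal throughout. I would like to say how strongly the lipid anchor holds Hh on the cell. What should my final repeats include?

Your lysate reading adds together mature Hh and uncleaved precursor, which stays largely in the endoplasmic reticulum. Cleavage consumes cholesterol, S2 cells cannot make it, and serum may supply too little during overexpression. Some apparently retained protein may therefore never have received an anchor.

Repeat with added cholesterol, which can raise both cleavage and secretion.

1. After transfection, give both constructs water-dispersible cholesterol at 0, 0.5×, 1× and 2× the supplier's strength. Include carrier alone if available.
2. Maintain those doses for five days, then induce for 36 hours with 100 µM copper sulfate in fresh, equally supplemented medium.
3. Blot lysates for the signalling domain. From the bands near 56 and 80 kDa, calculate f = processed/(processed + precursor). Adopt the lowest dose where f plateaus and cells stay healthy.
4. Report dose and f beside each secretion ratio. If cholesterol was limiting, full-length secretion should rise with f while HhN secretion does not.

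Even then, avoid calling the remaining gap anchor strength, because the two proteins also traffic differently.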